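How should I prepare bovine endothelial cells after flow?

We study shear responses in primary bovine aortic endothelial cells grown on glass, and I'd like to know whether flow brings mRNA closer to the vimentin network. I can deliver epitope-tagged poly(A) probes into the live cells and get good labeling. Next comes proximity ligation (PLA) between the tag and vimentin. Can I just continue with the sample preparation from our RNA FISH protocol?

Borrowing the paraformaldehyde step from FISH is the standard move, but it can leave real contacts undetected. Vimentin–mRNA PLA is weaker after 1% PFA, in either PBS or cytoskeletal buffer, than after methanol and acetone. Crosslinking might hide epitopes, although the cause is unknown. People avoid methanol for fear of losing RNA, yet probes hybridized in living cells keep their signal, which frees you to choose for the protein.

Rest the cells in growth medium for 15 minutes after delivery. Immerse the glass in methanol for 10 minutes, move it to acetone for 2 minutes, and rinse three times with PBS. Neat solvents at −20 °C are conventional.

Support for this comes from a narrow range of material, so verify it in bovine cells. Run both fixatives on roughly 30 cells apiece, twice, scoring puncta divided by probe volume. Don't judge by vimentin immunofluorescence, which may be indistinguishable. For each fixative, check probe volume and filament structure, and confirm that signal nearly vanishes with untagged probes or after 4 hours in 6 mM acrylamide.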